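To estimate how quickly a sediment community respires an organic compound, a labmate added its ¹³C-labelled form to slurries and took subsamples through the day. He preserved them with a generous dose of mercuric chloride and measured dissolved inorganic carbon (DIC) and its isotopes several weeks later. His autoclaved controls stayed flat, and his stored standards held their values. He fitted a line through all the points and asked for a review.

The fit assumes that respiration ended at sampling, which even heavy mercury dosing does not guarantee. Survivors can turn residual substrate into ¹³CO₂ on the shelf. Neither autoclaved controls nor standards would show this, as neither contains the live community.

He needs an independent measure of consumption, which means repeating the incubation unless he froze subsamples. At each time, starting at zero, he should split 5 ml into 3 ml for the poisoned vial and 2 ml frozen immediately without poison. GC–MS of the frozen portions gives the initial and remaining labelled substrate, S₀ and Sₜ. With n labelled carbons per molecule, each vial must satisfy this condition:

[DIC] × (sample ¹³C atom fraction − natural atom fraction) ≤ n × (S₀ − Sₜ).

He should remove and report violations larger than the combined measurement error, then refit. Biomass and fermentation products also take up label, so minor failures may escape notice.

No dose is known to suffice everywhere. He can test his by adding label to fixed water from live slurry and comparing immediate readings with readings after full storage.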